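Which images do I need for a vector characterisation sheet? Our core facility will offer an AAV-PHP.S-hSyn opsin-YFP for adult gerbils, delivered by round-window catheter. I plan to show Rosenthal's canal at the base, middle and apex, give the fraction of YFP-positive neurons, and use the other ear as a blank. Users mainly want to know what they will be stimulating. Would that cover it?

You also need the inner hair cell row. Despite hSyn, this capsid labels those cells in adult gerbils with at least one opsin construct, and pictures of Rosenthal's canal cannot show them.

Prepare about three ears at the dose you will recommend. Take your blank from an uninjected gerbil, as the other ear can pick up virus. Choose a section from each turn containing hair cells and their neurons, and stain for YFP, calretinin and parvalbumin. Score an inner hair cell as labelled when it is more than two standard deviations brighter than the mean of non-neural background.

Put both the labelled count and the total on the sheet. Catheter delivery can cost roughly 70% of inner hair cells, so finding no positive ones could simply mean that few survive.

If neurons express YFP and the row is complete and negative, state that inner hair cells are spared for that vector, dose, age and route. If the row is depleted, leave that claim off. If it is labelled, name both cell types and tell users to include a hair cell control, such as kanamycin-deafened animals.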